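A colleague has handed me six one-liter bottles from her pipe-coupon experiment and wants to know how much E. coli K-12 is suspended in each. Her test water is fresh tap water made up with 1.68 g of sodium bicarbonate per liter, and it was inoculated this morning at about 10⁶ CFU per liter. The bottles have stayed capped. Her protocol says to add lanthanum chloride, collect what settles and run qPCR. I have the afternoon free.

Is there any reason to alter her protocol? Lanthanum can fail to concentrate bacteria in plain, non-autoclaved tap water, even when it works after autoclaving. The likely cause is a shortage of alkalinity, and the remedy is 20 mM bicarbonate added beforehand. Her 1.68 g per liter already is 20 mM, so these bottles need nothing extra, and I can follow the protocol as written.

I'll pipette 2 mL of the 100 mM lanthanum stock into each one to reach 0.2 mM. After 20 minutes of mixing and an hour of settling, I'll take off nine tenths of the liquid, reserve a little, and resuspend the rest evenly for extraction. There is no need to adjust the pH.

As usual, I'll multiply concentration by volume for each phase and calculate the share of copies in the flocs, hoping for more than 60%. To turn the signal into cell numbers, I'll use overall recovery measured against a directly extracted spike of her strain. Then I can send her six estimates.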